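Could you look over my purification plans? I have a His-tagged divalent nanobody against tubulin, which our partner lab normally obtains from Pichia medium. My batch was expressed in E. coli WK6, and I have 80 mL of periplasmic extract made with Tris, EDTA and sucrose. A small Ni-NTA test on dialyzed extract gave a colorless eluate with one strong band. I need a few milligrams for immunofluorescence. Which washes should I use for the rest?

The detail that settles this is that your batch was made in E. coli. Nanobodies secreted by Pichia, particularly after methanol induction, can carry a yellow pigment that resists salt and imidazole and goes unnoticed on a gel. Your partners might therefore need to wash their loaded resin with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), followed by 30 without it. Your protein has never been in that medium, and its colorless eluate is consistent with that. An ordinary purification is the right choice, and detergent would only give you something else to remove.

1. Spin the extract to clear any remaining cells, and keep it cold.
2. Dialyze it thoroughly against PBS, as you did for the test. This is the step most likely to affect your yield, because EDTA strips nickel from the resin.
3. Equilibrate a Ni-NTA gravity column in 20 mM Tris, 150 mM NaCl, pH 8.0. A 1 mL bed is ample for a few milligrams.
4. Load the extract slowly, and retain the flow-through in case binding is incomplete.
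5. Pass 20 column volumes of the same buffer with 20 mM imidazole over the resin to remove loosely bound bacterial proteins.
6. Raise the imidazole to 300 mM and collect fractions of one column volume each.
7. Run the load, flow-through, wash and fractions on SDS-PAGE, then pool the clean fractions.
8. Exchange the pool into PBS, and determine its concentration from the absorbance at 280 nm and the construct's extinction coefficient.
9. Confirm that it stains microtubules in fixed cells, including a control without nanobody, and freeze it in small aliquots.

You can read the gel in the usual way. If the full batch looks like your test and stains as expected, go ahead and use it.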